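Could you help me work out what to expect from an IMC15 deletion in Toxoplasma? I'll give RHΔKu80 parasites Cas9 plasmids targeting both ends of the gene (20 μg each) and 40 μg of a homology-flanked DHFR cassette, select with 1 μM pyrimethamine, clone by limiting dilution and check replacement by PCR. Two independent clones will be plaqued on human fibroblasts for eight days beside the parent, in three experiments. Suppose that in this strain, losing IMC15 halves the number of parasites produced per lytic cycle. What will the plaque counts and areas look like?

I start by separating what the two measurements report. Plaque number reflects how many inoculated parasites establish a visible focus, while area reflects repeated rounds of replication, egress and spread. Halving the output of each cycle still leaves many progeny per infected cell, so nearly every successful founder should still make a plaque.

Could the excised IMC15 fragment reinsert elsewhere and hide the defect? It would have to integrate intact, be expressed and do so in both independent clones. Without Ku80, the end joining needed for random integration is strongly suppressed, and pyrimethamine selects for the cassette with no direct selection for that fragment. I consider this very unlikely, and including an internal IMC15 amplicon in the PCR check would reveal a retained copy.

I also wonder whether the defect could make plaques too small to count. Eight days allows roughly four cycles, so unrestricted growth would leave the mutant with about one sixteenth as many parasites. But area won't scale directly with that figure, because plaques expand at their edges, where parasites travel limited distances and often share host cells. RH plaques are large by day eight, so I expect the mutant's to remain visible, with perhaps a few of the smallest missed.

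I therefore expect similar plaque counts for equal viable inocula, with clearly smaller plaques in both knockout clones. As a rough estimate, I would expect around half the parental area, though the exact ratio depends on local spread and cannot be calculated from yield alone. I would plate all lines without pyrimethamine, keep plaques sparse enough not to merge, and use area as the main readout of the growth defect.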